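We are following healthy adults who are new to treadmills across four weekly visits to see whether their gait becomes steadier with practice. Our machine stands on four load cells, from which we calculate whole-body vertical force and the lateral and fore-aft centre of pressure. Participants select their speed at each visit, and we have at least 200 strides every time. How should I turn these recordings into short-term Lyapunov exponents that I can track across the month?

Fit each divergence curve between 10% and 90% of its own height, and let that determine the time window. The usual choice of one step or one stride samples different phases of your three curves. The initial climb takes roughly half to three quarters of a stride in vertical force, but one and a half to two strides in lateral centre of pressure. The fore-aft coordinate is slowest, with no settled figure. Predicting its bend from its once-per-step rhythm can put you early by a factor of four or more.

Start by keeping 150 strides from each visit, without filtering, and use a spline to resample them to 200 points a stride. Reconstruct each signal's state space with a delay taken from its own first mutual information minimum. Five dimensions usually suffice, but run a false nearest neighbours check.

Next, match each state to its nearest neighbour in a different gait cycle. Let y(t) be the average natural log of the gap between partners t strides later. Plot far enough ahead to see a plateau, especially in the fore-aft direction. Support for the timings I gave is limited and based on inspection, so your load-cell plots should have the final say.

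Now compute R = max(y) − y(0). Locate the earliest times at which y reaches y(0) + 0.1R and y(0) + 0.9R, and fit a straight line to everything between them. Its gradient is the exponent in units per stride. Measuring from y(0) keeps your choice of units from moving the window.

Check on the plots that the lines follow the initial climb, because the rule fails when a long, gentle ascent dominates. It brings consistency without any demonstrated gain in reliability, so nudge the cutoffs and curve duration and see whether the weekly trend persists. Finally, test speed as a covariate, since changing pace could hide a practice effect, and add standard step or stride fits wherever you compare with published exponents.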